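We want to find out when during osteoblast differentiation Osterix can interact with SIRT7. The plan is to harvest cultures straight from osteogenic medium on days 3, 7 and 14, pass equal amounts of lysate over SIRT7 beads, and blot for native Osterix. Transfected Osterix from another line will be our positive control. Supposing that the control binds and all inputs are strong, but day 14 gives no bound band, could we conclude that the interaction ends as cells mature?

Best answer: Consider what your prey has been through before it meets the beads. You are fishing with a catalyst, in material that the cell's own copies have had days to work on. Catalysts often let go of their products readily, so the more thoroughly a target is processed, the less of it you may catch.

SIRT7 recovers little Osterix from untreated osteoblastic cells, probably because resident sirtuins have removed the acyl groups it recognises. Your empty lane could even reflect more deacylation at day 14, just when you would be declaring the relationship over. The input only counts total Osterix. The transfected control doesn't settle it either, as overexpressed Osterix binds without help, perhaps by swamping the cell's deacylases.

To make the time course interpretable, let acylated Osterix build up before you break the cells open. Start with 10 mM nicotinamide for the 24 hours preceding each harvest, with vehicle-treated sister dishes, and check viability at each stage. Adding it only at lysis is too late. Immunoprecipitate Osterix from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for propionylation as well as acetylation, which may barely show. Then compare bound-to-input ratios. If deacylation is hiding the day 14 interaction, the treated dishes should reveal it.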